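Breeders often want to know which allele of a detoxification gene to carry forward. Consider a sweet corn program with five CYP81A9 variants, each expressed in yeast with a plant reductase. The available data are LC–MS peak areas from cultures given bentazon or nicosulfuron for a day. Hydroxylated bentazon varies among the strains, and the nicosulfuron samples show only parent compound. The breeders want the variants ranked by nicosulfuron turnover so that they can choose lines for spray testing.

The telling detail is that nicosulfuron was offered only to intact cells. Yeast containing a capable enzyme can release no detectable product from this herbicide. Limited uptake is suspected but unmeasured, and it is unknown whether other feeding conditions would help. The blanks therefore cannot rank the alleles, and bentazon peaks cannot substitute for them.

First, isolate microsomes from dense induced cultures by cold bead lysis, a 10,000 × g clearing spin, and a 100,000 × g membrane spin. Include a CYP81A9 known to hydroxylate nicosulfuron, since a format is validated only by a control on the same substrate.

Second, mix 250 µg protein and 200 µM nicosulfuron in 100 µL of 50 mM Tris-HCl, pH 7.5. Supply 1 mM NADPH and allow 20 minutes at 28 °C, extending to 120 to detect weak variants. Prepare empty-vector and NADPH-free blanks. Before comparing rates, vary time and protein with the reference enzyme to locate the linear range.

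Third, add one volume of acetonitrile:hydrochloric acid (99:1), centrifuge, and inject 5 µL before the acid degrades the analytes. Quantify NADPH-dependent product above background at m/z 427 in positive mode, verifying accurate mass and fragmentation.

Fourth, correct for expression, which can span two orders of magnitude. Digest the microsomes with trypsin and measure a peptide unique to the P450 against an isotope-labeled standard.

P450 amount = light-to-heavy ratio × amount of standard

Turnover = product formed ÷ (incubation time × P450 amount)

Rank on turnover, remembering that inactive protein is counted and can depress the value.

This preference for microsomes does not extend to every herbicide. Oxidation of pinoxaden or clodinafop may be visible only in cells. For any substrate unvalidated in microsomes, even a well-expressed variant needs a 24-hour feeding test against empty-vector yeast before being labeled inactive.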